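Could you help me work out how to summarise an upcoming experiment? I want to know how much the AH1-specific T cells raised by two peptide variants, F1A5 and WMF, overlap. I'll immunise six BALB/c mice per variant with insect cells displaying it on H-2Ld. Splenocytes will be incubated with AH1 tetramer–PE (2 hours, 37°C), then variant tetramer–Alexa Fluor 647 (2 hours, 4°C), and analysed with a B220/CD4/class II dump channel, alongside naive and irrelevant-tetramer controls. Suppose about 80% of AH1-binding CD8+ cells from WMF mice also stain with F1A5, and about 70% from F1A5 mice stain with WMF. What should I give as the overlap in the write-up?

A tetramer labels a cell only when enough receptors hold it through the washes, which can take stronger binding than activation does. Some cells that respond to the other variant could therefore score negative, especially after the AH1 tetramer has occupied or internalised some receptors. Among the cells you've gated, though, that can only raise the true overlap, and there are just 20 to 30 percentage points left to gain. Most cells already stain in both directions, so missed weak binders wouldn't change your conclusion.

I'd report substantial overlap, about 70–80% by tetramer co-staining, and give each direction separately because the denominators come from different mice. For example: "The AH1-specific responses were largely cross-reactive. About 80% of AH1-tetramer-positive CD8+ cells from WMF-immunised mice also bound F1A5 tetramer, and about 70% of those from F1A5-immunised mice also bound WMF tetramer."

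Show the six individual values in each group with their mean and spread, setting gates from your naive and irrelevant-tetramer controls.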